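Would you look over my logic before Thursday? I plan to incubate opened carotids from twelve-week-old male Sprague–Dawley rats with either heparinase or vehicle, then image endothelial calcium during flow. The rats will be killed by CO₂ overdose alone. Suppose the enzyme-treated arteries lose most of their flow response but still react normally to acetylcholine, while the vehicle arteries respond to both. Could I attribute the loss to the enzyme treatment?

Yes, you could. A lost flow response with a normal acetylcholine response also arises when rat carotids come from animals killed with the pentobarbital product Pentoject. Your rats receive only CO₂, which leaves flow signalling normal and exposes the artery to neither pentobarbital nor anything formulated with it. The ordinary comparison with vehicle therefore holds. Run Thursday's experiment as designed, and report that pattern as heparinase treatment reducing flow-evoked calcium signalling while sparing the response to applied acetylcholine.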